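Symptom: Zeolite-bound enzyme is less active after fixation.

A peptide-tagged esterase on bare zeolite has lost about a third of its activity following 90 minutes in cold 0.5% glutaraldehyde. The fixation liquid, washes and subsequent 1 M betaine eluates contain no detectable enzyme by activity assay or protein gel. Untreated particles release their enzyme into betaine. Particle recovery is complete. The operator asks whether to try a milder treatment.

Likely cause: The ordinary explanation applies. Glutaraldehyde has probably inactivated some enzyme or restricted substrate access.

Reasoning: Weak, cold crosslinking on bare zeolite can leave enzyme held only by its reversible silica-binding peptide, and curing that can require about 10% glutaraldehyde. In that case, however, the missing activity turns up in the eluate. These eluates are empty, and the control shows that the eluent works. Retention is already adequate, so a higher dose would only risk more damage.

Remedy: Go ahead with milder conditions.

1. Prepare 0.1%, 0.25% and 0.5% glutaraldehyde by bringing 4, 10 and 20 µL of a 2.5% solution to 100 µL with 50 mM phosphate, pH 6.
2. Rotate each with 5 mg of freshly loaded zeolite for 90 minutes at 4 °C, then wash three times in 500 µL of buffer.
3. Repeat the betaine check at pH 6 and room temperature, using three five-minute rounds.
4. Select the most active preparation that still releases nothing, and confirm that it tolerates reuse alongside untreated particles.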